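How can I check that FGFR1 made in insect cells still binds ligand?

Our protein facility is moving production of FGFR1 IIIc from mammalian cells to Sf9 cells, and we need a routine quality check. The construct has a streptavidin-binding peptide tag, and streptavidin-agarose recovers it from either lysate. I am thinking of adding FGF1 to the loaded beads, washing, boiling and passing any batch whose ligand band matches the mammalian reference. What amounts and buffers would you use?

Build the check around FGF2. Recombinant FGF1 can be retained strongly by streptavidin-agarose with no receptor present, so your test could pass a dead batch. You might expect the more basic FGF2 to be stickier, but net charge is a poor predictor here.

1. Lyse roughly two million cells per sample in 50 mM Tris pH 8.0, 150 mM NaCl, 1 mM EDTA and 0.1% Nonidet P-40 with protease inhibitors. Sonicate briefly and spin out the debris.
2. Mix the supernatant with equilibrated resin for one hour at 4°C. Wash with lysis buffer and then PBS.
3. Set up the same volume of empty resin, and carry it through all remaining steps.
4. Add 5 µg FGF2 to every tube for one hour at 4°C. You do not need to add heparin.
5. Wash with lysis buffer containing 0.3% Nonidet P-40, followed by PBS.
6. Elute in Laemmli buffer and blot for both FGF2 and FGFR1.

Read the empty-resin lane first. It should be much fainter than your mammalian reference. If it is not, work on resin volume and wash number, since subtracting a dominant background is unreliable. Once the contrast is good, score each batch as (FGF2 on receptor beads − FGF2 on empty beads) / captured FGFR1, and compare it with the reference on the same blot.

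A pass shows that the batch binds ligand. To claim equal affinity you would need to titrate downward, as 5 µg in 500 µL is around 600 nM and may saturate both preparations.

The FGF1 problem is not well characterized and may differ with the support, blocking or dose, and the recipe above is only a starting point. If a customer requires FGF1, screen supports and blocking conditions with ligand alone before using any receptor.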